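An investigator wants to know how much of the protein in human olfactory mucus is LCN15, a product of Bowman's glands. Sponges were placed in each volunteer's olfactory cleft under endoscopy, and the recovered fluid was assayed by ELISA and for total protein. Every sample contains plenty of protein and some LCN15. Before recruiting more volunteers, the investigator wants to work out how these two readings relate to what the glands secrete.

Change the collection to a small head-down saline lavage. The reason follows from what enters the tube.

Let f be the fraction of sample protein that comes from olfactory mucus. Let O be LCN15 per unit protein in that mucus, and R the much lower value in respiratory mucus. Then:

Measured ratio = fO + (1 − f)R.

Saline dilutes marker and total protein equally, so it cancels. Protein yield does not appear either. For a given nose, the result depends on f.

Olfactory mucosa is patchy and lies deep in a narrow cleft, so even a precisely placed sponge probably absorbs mostly respiratory mucus, making f small. Saline can pool in the inverted cleft and reach those patches. Expect dilute fluid with roughly ten times more LCN15 per unit protein.

Dividing the equation by R gives a check on origin:

Enrichment = 1 + f(O/R − 1).

Purely respiratory mucus scores one, and the score rises with the olfactory share. The procedure is therefore as follows.

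1. Have the volunteer kneel with their forehead on the floor.
2. Instill 1 mL of 37°C saline into one nostril and wait one minute. Do not substitute an upright or larger rinse.
3. Catch the drainage as they stand, freeze it immediately in liquid nitrogen, and store it at −80°C.
4. Obtain R from a sponge left in the nostril for ten minutes.
5. Measure total protein, then LCN15, starting the ELISA near 2.5 µg/mL protein and adjusting by dilution series.
6. Calculate the ratio and enrichment. If enrichment is low, check posture first. Allow for age, since the ratio tends to be lower in older people.

The mixing explanation is untested, and plasma leakage or retention in the sponge could contribute. Evidence is limited to LCN15, so for another target, try both collections in opposite nostrils and keep the one with greater enrichment.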